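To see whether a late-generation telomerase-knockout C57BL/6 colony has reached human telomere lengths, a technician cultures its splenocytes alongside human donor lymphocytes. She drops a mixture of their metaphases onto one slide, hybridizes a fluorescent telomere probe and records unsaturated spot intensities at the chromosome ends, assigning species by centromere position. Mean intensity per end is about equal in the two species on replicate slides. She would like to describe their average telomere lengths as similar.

**The signal comes from probe bound to intact chromosome ends. What does it measure?**

It measures the amount of telomeric repeat at each end. Neighboring DNA without repeats binds no probe and adds nothing to the spot. Sharing a slide also gives both species the same hybridization conditions.

**When would a match between mouse and human be misleading?**

It would mislead if it came from restriction fragment sizes. HinfI leaves roughly 10 kb of subtelomere attached to C57BL/6 telomeres and only a few kilobases on human ones, so equal fragments conceal shorter mouse repeats. Those data require an offset to be estimated and subtracted. The technician has neither cut DNA nor sized fragments, so that offset never enters her measurements.

**What should she calculate and conclude?**

She should subtract image background, average the end intensities within each metaphase and calculate the mouse-to-human ratio for each slide. She can then report the mean ratio with its uncertainty. A ratio close to one supports her description of similar average telomere lengths in these samples.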